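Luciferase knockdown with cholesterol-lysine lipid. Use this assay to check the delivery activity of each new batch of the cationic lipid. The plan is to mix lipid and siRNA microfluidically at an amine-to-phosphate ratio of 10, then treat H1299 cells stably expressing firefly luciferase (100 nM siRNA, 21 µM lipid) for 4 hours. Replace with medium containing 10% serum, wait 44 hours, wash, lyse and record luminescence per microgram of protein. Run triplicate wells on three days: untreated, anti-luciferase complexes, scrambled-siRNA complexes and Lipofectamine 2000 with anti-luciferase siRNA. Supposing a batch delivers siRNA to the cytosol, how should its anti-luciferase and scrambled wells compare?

What does the light actually measure? With substrate in excess, it reports active luciferase in the lysate. Firefly luciferase turns over within hours in cells, so 48 hours leaves ample time for mRNA cleavage to lower the signal. The dose also adds up: 100 nM duplex carries roughly 4.2 µM phosphate, and 21 µM lipid with two amines gives the stated ratio of 10.

What else could dim the wells? I would first suspect the cationic lipid, which can injure membranes and depress protein synthesis. But exposure lasts only 4 hours, followed by 44 hours of recovery, and washing and normalizing to protein largely correct for lost cells. Any lingering stress should affect the scrambled wells equally, since they receive the same lipid and RNA doses. To mimic silencing, toxicity would have to depend strongly on sequence, and to hide it, toxicity would have to push both signals near background. Neither seems likely here, and serious damage would show as low protein or light in scrambled wells compared with untreated ones.

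If nothing reached the cytosol, I would see similar anti-luciferase and scrambled readings, whether or not the lipid was toxic, while Lipofectamine would still give knockdown. Complexes stuck on the surface or in endosomes could not produce a sequence-specific drop.

So I expect a batch that delivers to give clearly lower luminescence per microgram of protein in the anti-luciferase wells, with scrambled wells near untreated levels or somewhat below. The assay works as planned, and I would score each batch by its anti-luciferase to scrambled ratio.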